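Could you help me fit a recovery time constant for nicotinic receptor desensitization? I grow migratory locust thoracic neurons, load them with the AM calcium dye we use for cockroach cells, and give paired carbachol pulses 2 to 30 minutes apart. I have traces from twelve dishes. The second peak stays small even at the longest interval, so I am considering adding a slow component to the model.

Check the indicator before fitting. Cultured locust neurons rapidly sequester and extrude several AM dyes, which can mimic lasting desensitization, and detrending cannot repair that. Load new dishes with 8 µM Cal-520 AM for 90 minutes at 30 °C, alongside your current dye. Evidence is limited, and Cal-520 needs verifying in thoracic cultures. Apply the ionophore calcimycin at 5 µM, early in some dishes and at session's end in others. It bypasses receptors, so weak or declining responses implicate the dye. Fit recovery only from a loading that passes at both times.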